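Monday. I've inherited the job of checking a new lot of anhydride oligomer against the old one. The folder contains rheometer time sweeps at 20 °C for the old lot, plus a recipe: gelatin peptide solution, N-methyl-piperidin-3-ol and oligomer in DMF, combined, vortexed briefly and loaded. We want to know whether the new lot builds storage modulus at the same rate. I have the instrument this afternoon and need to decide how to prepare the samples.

Could the quick mix make a good lot look weak? It could if the base were concentrated K₂HPO₄, since that precipitates on meeting the peptide and cross-linking would start in an uneven mixture. I would then mix those two until clear before adding oligomer. But this recipe uses N-methyl-piperidin-3-ol, so I have no such precipitate to wait for.

I'll follow the recipe as written, time from oligomer addition and load promptly at 20 °C. I'll run both lots with the same peptide and base stocks, then overlay the curves.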